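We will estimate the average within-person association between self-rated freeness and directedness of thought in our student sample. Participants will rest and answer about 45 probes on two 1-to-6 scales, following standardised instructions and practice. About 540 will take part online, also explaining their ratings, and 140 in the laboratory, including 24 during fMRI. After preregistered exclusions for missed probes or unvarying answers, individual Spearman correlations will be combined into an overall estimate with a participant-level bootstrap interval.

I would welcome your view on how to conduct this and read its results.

Computing correlations within people and resampling whole participants suits this question, since it separates momentary covariation from differences in people's average ratings. Ties and only 45 probes make each coefficient noisy, with a standard error of roughly 0.15 or a little more. Across up to 680 people, however, the mean should have a 95% interval of roughly ±0.02 to ±0.03, assuming coefficients spread with a standard deviation of 0.3 to 0.4.

Setting could matter, because explaining ratings or lying in a scanner may alter responses. Online participants supply about 79% of the sample, so even a laboratory difference of 0.2 would move the estimate only about 0.04 from the online value. The same difference in the fMRI subgroup would move it by less than 0.01. Neither threatens a sample average unless that average is near zero.

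The analysis can proceed as planned. Use average ranks for ties, weight participants equally, prespecify whether raw or Fisher-transformed coefficients are averaged, and report the distribution and the online and laboratory estimates alongside the overall interval. A negative estimate would mean that, on average in this mostly online sample, moments rated freer are rated less directed. A weak association would suggest that the ratings are not simple opposites, allowing for measurement noise.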